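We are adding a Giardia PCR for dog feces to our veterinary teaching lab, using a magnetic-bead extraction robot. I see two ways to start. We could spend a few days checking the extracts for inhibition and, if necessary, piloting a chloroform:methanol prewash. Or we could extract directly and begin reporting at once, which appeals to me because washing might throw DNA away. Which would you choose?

Take the first route, since an inhibited reaction can look exactly like a true negative. For Cryptosporidium in cat feces on the Maelstrom 4800, direct extraction can cost about six cycles, and washing typically wins back three to four without losing positives. That benefit may not transfer to dogs, Giardia or your kit, so let your own samples decide.

Spike equal Giardia DNA into water controls and reactions holding 2 µL of each of about ten negative extracts. A Ct more than three cycles above the water mean calls for the pilot.

Split stools, including similarly stored known positives, into 100 mg pairs. Under a fume hood, shake one portion vigorously in 1 mL of 2:1 chloroform:methanol for 30 seconds and vortex for 10 seconds. Pellet it at 2,000 rpm for 5 minutes, remove both liquid layers, and dry it at 40°C for 10 minutes. Extract both portions.

The unspiked positives will answer your worry about DNA loss. Keep monitoring negatives with the spike, and bring in the wash only if delays shrink and every positive amplifies at least as early.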